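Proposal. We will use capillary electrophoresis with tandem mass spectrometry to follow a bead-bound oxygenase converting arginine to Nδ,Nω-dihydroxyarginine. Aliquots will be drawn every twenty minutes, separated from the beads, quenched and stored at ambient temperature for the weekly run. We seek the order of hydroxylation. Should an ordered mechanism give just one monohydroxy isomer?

Review. This assumes that stopping the catalyst stops all change. Whatever can still react in storage will shrink, and its products will swell. Poisoned sediment samples sometimes go on converting labelled sugar to carbon dioxide, which is then misread as earlier respiration.

Here the dihydroxy product could feed a second monohydroxy peak, leading the authors to reject an ordered mechanism wrongly.

No surviving catalyst is required, because dihydroxyarginine probably reverts to monohydroxyarginine by itself. I recommend testing this in the proposed buffer. Analyze bead-free aliquots at once with an internal standard, then after hours, a day and a week at ambient temperature. A peak that strengthens as dihydroxyarginine weakens is at least partly nonenzymatic. Assign the order only after this check, using the fresh measurements.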